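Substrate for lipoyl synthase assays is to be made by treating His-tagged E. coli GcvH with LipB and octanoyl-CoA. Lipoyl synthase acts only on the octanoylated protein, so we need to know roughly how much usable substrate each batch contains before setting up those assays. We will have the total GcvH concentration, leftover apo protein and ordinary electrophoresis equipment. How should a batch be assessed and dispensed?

1. Quench a sample of the batch in SDS loading buffer at 1× final. Prepare apo-GcvH and a no-enzyme control in the same way, because they mark the position of unreacted protein.

2. Run all three side by side on 12% SDS-PAGE. A gain of 126 Da on about 16 kDa looks too small to resolve, but octanoylated GcvH runs visibly ahead of the apo form.

3. Assign the lower, enzyme-dependent GcvH band to product. Assuming that the heavier form sits higher would reverse your estimate and make a good batch look poor. The lower band is intact protein, as its mass shows the normal gain of one octanoyl group.

4. Measure both bands and calculate lower / (upper + lower). Calibrate this ratio against known mixtures of apo and octanoylated protein, since the gel alone is qualitative.

5. Multiply the calibrated fraction by the total GcvH concentration, because only that portion is substrate. Use this corrected concentration to work out the volume for each lipoyl synthase assay.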